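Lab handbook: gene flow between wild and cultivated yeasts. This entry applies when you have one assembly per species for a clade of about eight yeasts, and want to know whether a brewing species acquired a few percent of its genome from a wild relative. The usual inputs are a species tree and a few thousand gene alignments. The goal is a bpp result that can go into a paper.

1. Schedule runs with three, about five and all species, fitting the larger sets with and without other major gene-flow events. A triplet alone hides the fact that a decisive verdict on weak introgression can reverse under these changes. The evidence comes from Drosophila coding data, and we don't assume yeasts escape it.
2. Keep the lineages involved in each comparison, and hold priors constant, so that you know what you changed.
3. Use a random half of the loci, to leave fresh data for confirmation. Allow several days for each full run.
4. Score Bayes factors above 100 as support, 0.01 or below as rejection, and others as inconclusive. Don't substitute extra triplets or summary tests, because all can favour an event that the full run rejects.
5. Record conflicting or inconclusive verdicts as unresolved, because the comparison identifies neither the cause nor the true answer.
6. Agreement cannot exclude a shared bias, but it is our minimum for publication. When all runs agree decisively, confirm on the unused half and report that verdict.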